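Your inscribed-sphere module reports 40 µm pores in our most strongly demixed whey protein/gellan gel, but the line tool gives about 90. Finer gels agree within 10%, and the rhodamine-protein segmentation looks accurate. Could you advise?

The likeliest cause is small protein droplets or aggregates sitting inside the large gellan-rich pores. These are common in strongly demixed gels, where secondary phase separation can occur within the coarse domains. An accurate segmentation keeps them, and an inscribed sphere cannot contain even one protein voxel, whereas you would draw a line straight past them. A single central speck can roughly halve the diameter that fits.

The quickest check is to overlay the size map on a few pores that you measured by hand, looking through the neighbouring slices too.

- If several small spheres cluster around specks, remove isolated protein objects from a copy of the mask and rerun. Filter by connected volume in 3D, since real strands can look like islands in one slice. Start with a cutoff of about 5 to 10 µm equivalent diameter, and look for a range over which the result levels off.
- If the pores are clean but elongated or lobed, both numbers may be right. Spheres report the local narrow width, while lines tend to follow the long span. Remeasure across the short axis, and check an XZ view for flattening.
- If the spheres are limited by the top and bottom of the stack, it is too shallow for these pores. Confirm the z spacing and image a depth of at least two to three pore diameters, or use 2D analysis on well-separated slices for all samples.
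- If the map agrees with your lines in those particular pores, the difference is sampling, as the eye favours large, clear ones. Measure the pores under a regular grid of points instead.

Run any cleanup on the finer gels too, where it should change very little. If the inclusions cannot be separated from the network, outline the domains manually and report equivalent diameters. I would keep the original value as well, because 40 µm may describe the unobstructed space while 90 µm describes the demixed domains.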